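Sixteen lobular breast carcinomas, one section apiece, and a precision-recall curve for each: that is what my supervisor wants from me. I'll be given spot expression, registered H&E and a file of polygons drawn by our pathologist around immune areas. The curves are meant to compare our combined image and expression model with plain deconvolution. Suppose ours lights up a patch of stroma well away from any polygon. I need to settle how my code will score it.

My first instinct is to label anything outside a polygon zero. But outlines on breast cancer sections can leave out whole infiltrates, and then a correct detection lowers precision. The patch could also be a real mistake, so I need evidence that comes from neither the polygons nor my model. Dense lymphocytes show on H&E, which means a second pathologist can provide it.

The polygons stay positive. To get my bearings, I'll map expression-only and image-only immune estimates, with 50 × 50 micron image patches weighted by how much they overlap each spot. Unmarked areas high on both maps are my suspects. If only one map is high, I'll look at the histology and leave the label alone for the time being.

For the formal reading, my candidates are unmarked spots where our predicted proportion tops the upper quartile plus 1.5 times the interquartile range. Their grades would mean little alone, so I need equally many random other spots from the same slide for background, and polygon spots, wherever there are some, to show how accepted infiltrates fare.

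Each becomes a 100 × 100 micron H&E crop. The blinding deserves the most effort: shuffled order, meaningless filenames, no overlays, and no hint of group or score. The reader assigns low, middle or high, which I code 1–3.

I'll run a one-sided Wilcoxon rank-sum test for candidates above random spots. I'll also set candidates against polygon spots, though finding no significant difference won't let me call them equivalent. Nor will I have a fully corrected annotation, since most spots never get reread.

What if we lose to plain deconvolution on a slide with a confirmed omission? The missing labels may explain it, or we may be worse elsewhere. My first try will be rescoring both methods without the confirmed regions, and any gap left over is not due to those omissions.

I'll request the second pathologist's time today and draw the final curves after the grades arrive.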